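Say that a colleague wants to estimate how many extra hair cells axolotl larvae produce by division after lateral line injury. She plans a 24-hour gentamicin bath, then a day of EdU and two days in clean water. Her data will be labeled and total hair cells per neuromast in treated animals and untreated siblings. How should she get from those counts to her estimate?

Begin with what gets counted. A hair cell scores positive if its precursor replicated DNA during the labeling window, and the cell differentiated and survived until fixation. Normal growth also produces such cells. For a window w and a fixed chase, the excess associated with injury is therefore:

E(w) = mean labeled hair cells per neuromast in treated animals − the same mean in untreated animals.

Net regrowth is a separate quantity:

R = total hair cells per neuromast after recovery − the group's mean at washout.

Her design measures E(after), which says nothing directly about E(during). In the larval zebrafish lateral line, E(after) can be near zero following a day of gentamicin while R is clearly positive. Whether axolotls share this is an open question, which measuring both windows will address.

She should run matched treated and untreated groups with 24 hours of EdU during exposure or from washout, chase each for 48 hours, and fix extra animals at washout for R. If neither E is positive, she should confirm killing, regrowth and staining. If one is, she should use that window. If both are, she should label across both and take that excess as her estimate.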